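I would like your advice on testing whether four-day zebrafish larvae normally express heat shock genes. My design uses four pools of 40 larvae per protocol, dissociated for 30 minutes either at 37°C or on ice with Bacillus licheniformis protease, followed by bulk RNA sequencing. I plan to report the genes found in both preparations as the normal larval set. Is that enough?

No, you also need larvae homogenized straight after collection. Warm dissociation induces stress genes. On ice, less new RNA is detected, yet heat shock genes are still transcribed, in all likelihood as a reaction to the digest. Your overlap can therefore overstate normal expression.

To identify what is induced, run each protocol in replicate with and without 10 mM 4-thiouridine, protected from light, and label intact siblings for the same 30 minutes. Treat extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C, stopping with 20 to 40 mM DTT.

After sequencing, mask positions covered by fewer than ten reads or mismatched in over 25%. Calculate the share of each gene's remaining Ts read as C at base quality 20 or above. Suspect any gene with a higher share than in labeled intact siblings, and verify uptake elsewhere before clearing an unlabeled one.

Report heat shock genes as normal only to the extent that you find them in the homogenized larvae.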